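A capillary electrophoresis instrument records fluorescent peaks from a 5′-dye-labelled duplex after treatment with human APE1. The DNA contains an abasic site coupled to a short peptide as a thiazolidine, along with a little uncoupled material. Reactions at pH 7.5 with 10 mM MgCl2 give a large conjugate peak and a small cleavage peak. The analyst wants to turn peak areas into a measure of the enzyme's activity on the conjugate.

Uncoupled DNA also feeds the cleavage peak, so use F, the conjugate's share of total area. First-order loss gives ln(F/F₀) = −kt within each phase, to be compared with enzyme-free loss.

Binding saturates, so approximately k = kmax[E]/(K + [E]), where K is the half-saturating enzyme concentration. Extra enzyme therefore cannot overcome an unfavourable buffer. At 10 mM magnesium, even micromolar APE1 barely cuts. At 0.1 mM and pH 6.8, expect saturation near 20 nM and slow incision.

Consequently, measure both buffers for 40 minutes or longer before inferring resistance. Confirm incision with a 3′ dye, which should reveal a shifted, peptide-bearing fragment.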